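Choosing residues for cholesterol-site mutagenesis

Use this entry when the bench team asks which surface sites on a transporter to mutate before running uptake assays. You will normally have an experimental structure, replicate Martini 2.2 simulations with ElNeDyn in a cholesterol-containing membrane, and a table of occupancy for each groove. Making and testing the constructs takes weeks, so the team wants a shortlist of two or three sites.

An ElNeDyn network holds backbone beads together but does not fix where side chains point. A residue that belongs against the core can turn into the membrane and considerably alter cholesterol binding, putting the wrong site on your shortlist despite steady RMSD and matching replicas.

1. List bulky residues, especially aromatics, in and next to every groove. Include sites known from homologs, because a blocked site may be missing from your table.

2. Map the experimental structure to beads. Define x as each residue's distance from outermost bead to a core backbone bead, and record its reference value x₀. An equilibrated frame is unsuitable because it may already contain a flip.

3. Follow x over at least a few microseconds, flagging residues that depart and remain lipid-exposed. This step matters most, since backbone checks cannot replace it.

4. Treat a flip as artificial when experimental structures and atomistic simulations consistently show the residue inward. A homology model alone is weaker support. Leave stable or atomistically mobile residues alone, since real motion belongs in the model.

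5. Calculate occupancy separately for native and flipped frames, because a flip can either block or create contacts. Rerun if an artificial flip changes occupancy or leaves too few native frames to judge.

6. Apply V = ½k(x − x₀)² to the affected residues. An internal distance lets the protein tilt and diffuse. Start with k ≈ RT/σ², where σ is the atomistic standard deviation; 0.05 nm at 310 K gives about 1000 kJ/mol/nm². Adjust for orientation only, as tuning for occupancy would be circular.

7. Restart from the correct orientation and keep the restraint through equilibration and production, or the residue can flip again. Treat equivalent residues consistently in proteins being compared.

8. Confirm that x matches the reference and distant sites barely change. Send the shortlist with both restrained and unrestrained occupancies.

These steps have not been benchmarked, and the evidence covers one residue position in one family. An intact groove with low occupancy may really be weak.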